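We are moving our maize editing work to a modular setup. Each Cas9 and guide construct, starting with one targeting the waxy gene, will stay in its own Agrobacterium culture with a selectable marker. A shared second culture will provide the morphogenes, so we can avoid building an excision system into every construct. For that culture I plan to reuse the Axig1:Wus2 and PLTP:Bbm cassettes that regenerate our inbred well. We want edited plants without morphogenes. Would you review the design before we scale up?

Build the shared culture around strongly expressed Wus2, using a promoter such as PLTP in place of Axig1, and keep PLTP on Bbm. Your existing cassettes succeed because the cell that makes WUS becomes the plant. In the modular design, you want plants from cells that received Cas9 but no morphogenes. Those cells rely on WUS moving in from nearby, and weak expression may leave them unstimulated even when delivery is excellent. Scaling up would not correct that.

Begin with a pilot using nine parts editing culture to one part morphogene culture, with each alone as a control. Select for the editing construct, test regenerants by PCR for Cas9, the marker and the morphogenes, and discard escapes and morphogene carriers. Sequence waxy in the remainder.

Maize work supports strong Wus2 expression, and adding enhancers seems also to suppress regeneration of morphogene carriers. Direct promoter comparisons are limited, however, so include an Axig1 treatment if you want to confirm the difference in your inbred. Size production from the pilot's independent, edited, morphogene-free events per embryo.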